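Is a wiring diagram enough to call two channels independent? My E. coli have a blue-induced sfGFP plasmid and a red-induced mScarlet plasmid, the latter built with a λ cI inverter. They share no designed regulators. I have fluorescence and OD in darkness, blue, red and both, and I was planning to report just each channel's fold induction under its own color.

No. Without red, mScarlet is off but cI is high, and cI can lower expression from a circuit with no designed target for it. Provisionally expect less sfGFP there, which is the opposite of what reporter burden predicts.

Divide background-corrected sfGFP/OD under both colors by its value under blue alone. Above one suggests repressor-associated suppression, below one suggests burden, and near one may be independence or cancellation. Repeat with the red sensor lacking the inverter. If the dependence vanishes, the inverter is implicated. Evidence is limited to one strain, so measure your own effect.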